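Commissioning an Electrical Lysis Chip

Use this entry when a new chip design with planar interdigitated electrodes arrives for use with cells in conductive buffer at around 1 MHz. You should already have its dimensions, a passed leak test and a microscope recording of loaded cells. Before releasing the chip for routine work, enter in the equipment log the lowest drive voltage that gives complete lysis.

1. Keep the suspension flowing throughout. At rest, negative dielectrophoresis moves cells to the low-field electrode centres, where they can withstand otherwise sufficient voltages.
2. Apply maximum voltage and view both ends after several transit times. Cells entering without leaving or accumulating indicate full lysis.
3. Switch off and cool between brief runs. Returning cells confirm the supply, and cooling limits thermal rupture.
4. Decrease by about 1 V per run until cells escape, which brackets the minimum.
5. Repeat and log by flow speed, because faster samples require higher settings.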